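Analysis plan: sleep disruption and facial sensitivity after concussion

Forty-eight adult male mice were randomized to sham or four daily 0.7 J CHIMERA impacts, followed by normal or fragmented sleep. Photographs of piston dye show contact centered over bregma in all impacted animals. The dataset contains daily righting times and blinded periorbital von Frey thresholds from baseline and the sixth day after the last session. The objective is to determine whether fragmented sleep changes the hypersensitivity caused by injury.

Threshold comparisons can mislead when impact location varies, because strikes a few millimeters anterior to bregma may delay righting yet produce little allodynia. Here the photographs establish bregma contact in both injured groups, so no site term or placement pilot is needed.

We will regress day-six threshold on baseline, injury, sleep condition and the injury-by-sleep interaction, accounting for shared cages. The primary result will be the interaction with its 95% confidence interval, interpreted as the effect of fragmented sleep on the injury-induced threshold change.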